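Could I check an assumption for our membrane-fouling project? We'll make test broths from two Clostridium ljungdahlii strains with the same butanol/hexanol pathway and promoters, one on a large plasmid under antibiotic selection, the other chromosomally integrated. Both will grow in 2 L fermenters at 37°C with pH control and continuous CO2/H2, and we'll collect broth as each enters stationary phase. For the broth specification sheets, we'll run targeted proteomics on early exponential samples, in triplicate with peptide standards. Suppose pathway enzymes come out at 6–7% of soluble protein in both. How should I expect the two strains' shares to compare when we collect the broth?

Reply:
Matching shares in early exponential phase would tell you that the two strains start alike. Whether they finish alike depends on what acts differently on them during several days of slow growth on CO2/H2. Promoter activity may fall as growth slows, and energy limitation may change protein turnover, but the promoters and enzymes are shared, so both shares should move together. Alcohol stress is also an unlikely source of divergence, since similar enzyme levels should initially give similar, fairly modest titres on this gas.

Gene dosage could separate them, because some plasmids rise in copy number as growth slows. I would not count on that here. Clostridial shuttle replicons are often inherited imperfectly, and a large construct is more prone to loss or deletion. Spending 6–7% of soluble protein on a foreign pathway is costly for an acetogen with so little ATP to spare, so cells that shed it gain an advantage. The integrated copy carries the same burden but cannot be lost simply through uneven partitioning.

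The question is therefore whether the antibiotic really maintains selection until harvest. You haven't named it, but the usual choices have weaknesses. Macrolides, especially erythromycin, decay in warm, mildly acidic broth, while thiamphenicol is inactivated by the resistant cells themselves. Your pH control will probably hold the culture just below 6, which does not remove that problem, and continuous gas does not replenish the drug. Plasmid-free daughters also inherit some protection, and deletions that spare the marker escape selection entirely. All these cells contribute soluble protein while diluting the pathway's share.

I would expect the integrated strain to stay nearer its starting value and the plasmid strain to be lower at collection. I am moderately confident of the direction, but with only a few doublings between samples, the gap could be small. Because the early figures risk misdescribing your broths, run the specification proteomics on samples taken at harvest.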